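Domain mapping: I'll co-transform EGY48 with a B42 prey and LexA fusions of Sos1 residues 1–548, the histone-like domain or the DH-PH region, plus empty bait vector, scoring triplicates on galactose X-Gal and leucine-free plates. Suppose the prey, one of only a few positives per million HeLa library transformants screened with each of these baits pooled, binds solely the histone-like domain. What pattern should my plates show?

If I follow a freshly transformed cell, it first recovers on glucose, making the LexA bait while its GAL1-driven prey stays repressed. The bait sits on the operators upstream of LEU2 and lacZ. Could it switch them on alone? EGY48 has a sensitive LEU2 reporter, so I take that seriously. But these same baits have already been through the library screen, and a self-activating one would have let a large share of the cells carrying it grow, whatever their prey. Only a few positives per million rules out self-activation strong enough to confuse these plates.

Next the cell is moved to galactose. It spends some hours escaping glucose repression before prey accumulates, and without leucine it must get through that wait on its reserves. This delays growth, but the plates are read over days, and the prey was recovered through the same induction. Once made, the prey meets its bait in the nucleus and keeps the reporters on.

I also wonder whether the histone-like domain could be hidden within residues 1–548, since it packs against other parts of Sos1. The contact would have to bury this particular binding surface almost continuously to erase the signal. The fragment stops short of most of the helical linker on which that domain docks, so a difference in intensity seems more likely than a complete loss.

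I therefore expect the prey with LexA–Sos1 1–548, and the prey with the LexA–histone-like domain, to give blue colonies on galactose X-Gal and growth on galactose plates lacking leucine in all three replicates, within roughly two to four days. The prey with DH-PH or empty bait vector should stay white and fail to grow without leucine. The two positives need not be equally blue.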